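Can something given to every sample still spoil a comparison? Let me offer you two cases.

An antibody used to mark protein leaving endothelial cells also traps it at the exit. Add an actin-disrupting drug, and secretory granules fuse with one another far more often, probably because membrane recovery stalls. Neither reagent does much alone, so the drug gets the credit.

Likewise, pipettes can find far fewer connections between rat hippocampal neurons than imaging does, possibly because nucleotides leaking from their tips quieten synapses. The recordings look clean, and the circuit seems sparse. In both cases, the means of watching apparently joins in the process.

Now to your proposal.

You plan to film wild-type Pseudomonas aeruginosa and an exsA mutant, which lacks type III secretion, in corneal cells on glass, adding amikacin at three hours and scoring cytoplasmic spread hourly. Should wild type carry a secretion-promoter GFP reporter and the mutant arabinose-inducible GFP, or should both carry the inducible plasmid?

Matching labels look fairer, but a label that acts on living cells may affect the groups unequally. Induction corresponds to the antibody or pipette solution, and secretion to the process disturbed. The analogy gives no direction, but arabinose can reduce secretion and spread in bacteria carrying this plasmid, for unknown reasons. The mutant stays in vacuoles regardless, so you would underestimate the difference.

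Take your first option. Give wild type the reporter, and bring only the mutant's wells to 1% arabinose at 3.5 hours. Beforehand, compare wild-type spread under both labels. Because the reporter misses bacteria whose secretion system stays off, describe your results as applying to those that express it.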